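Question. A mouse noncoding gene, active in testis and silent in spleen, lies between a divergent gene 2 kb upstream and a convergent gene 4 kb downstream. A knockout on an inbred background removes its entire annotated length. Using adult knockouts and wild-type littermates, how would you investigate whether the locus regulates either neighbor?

Model answer. The knockout removes a whole object to test one of its roles. Any other roles vanish too, inflating the apparent importance of the first. Chelating calcium from bacterial spores, for instance, makes a calcium germination signal look essential, probably because a separate trace requirement also goes unmet.

Here the additional role is terminating transcription on both strands. Unannotated promoters outside the breakpoints may survive and produce abnormally long RNAs. These could add reads to the divergent gene, imitating lost repression, or run antisense through the convergent gene and possibly lower it, imitating lost activation.

I would therefore examine strand-specific testis RNA-seq coverage across all three genes in both genotypes before using any count table. I would map real starts and ends in wild type, then compare normalized reads by strand in windows shared by both alleles, from promoter to first breakpoint and from second breakpoint to neighbor. Spleen should lack any extension whose promoter is silent there. If strand-specific RT-PCR confirmed readthrough, I would attribute the change to the allele and leave the locus's normal role undecided.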